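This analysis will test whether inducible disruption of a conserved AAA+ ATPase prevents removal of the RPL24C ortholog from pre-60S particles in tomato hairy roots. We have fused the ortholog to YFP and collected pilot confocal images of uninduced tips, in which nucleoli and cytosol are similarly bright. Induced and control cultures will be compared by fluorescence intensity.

The cytosol is bright before induction, which makes this fusion a poor reporter. Free protein can mask a growing bound pool, and in Arabidopsis the total actually falls when release fails. We will therefore tag tomato NOG1, which should depart only after RPL24C, verify that it starts out nucleolar, and score increased background-subtracted cytosolic intensity at fixed settings. Because we are extrapolating to tomato, we will call a block only if mass spectrometry also shows the RPL24C, NOG1 and BUD20 orthologs enriched in cytosolic 60S fractions.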